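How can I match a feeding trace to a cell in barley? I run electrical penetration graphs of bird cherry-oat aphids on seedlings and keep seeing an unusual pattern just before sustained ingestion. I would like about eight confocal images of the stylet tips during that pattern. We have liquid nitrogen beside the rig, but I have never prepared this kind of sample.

These traces arise because the wired aphid and the plant form a circuit, whose voltage changes as the stylets enter cells, salivate and ingest. The signal reports activity, so seeing the cell itself requires stopping the stylets where they are.

Do that by freezing through the blade. Pouring on the aphid looks quicker, but it tends to carry off the insect, stylets and all.

Fix the attached leaf and the wire's contact to one rotatable mount. Let the aphid take hold, roll the mount until it hangs beneath the leaf, and check that the trace carries on. When your pattern appears, keep recording and pour from above. Cover immediately with powdered dry ice, then cut the leaf into 95% ethanol at dry ice temperature. Bodies usually break off, so search bare leaves for stylets too.

Expect stylets in only a third to a half of your attempts. For eight images, allow at least 16 to 24 freezes, plus dissection spares. The support for this is hands-on experience with small aphids on thin melon leaves, so check retention in a small barley batch first.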